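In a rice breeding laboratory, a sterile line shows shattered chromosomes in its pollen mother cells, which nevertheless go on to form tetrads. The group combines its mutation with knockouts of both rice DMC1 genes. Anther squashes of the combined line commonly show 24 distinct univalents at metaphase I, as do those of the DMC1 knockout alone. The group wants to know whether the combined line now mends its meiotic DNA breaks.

**Question 1. Do the 24 univalents settle this?**

No. They show failed bivalent formation, but a univalent may carry breaks that become visible only once its chromatids separate. Cohesion is the likely reason. The evidence comes from Arabidopsis and is limited, so the size of any effect must be measured in rice.

**Question 2. What should the group score?**

Because these meiocytes complete both divisions, the group can use anaphase II through early telophase II. It needs roughly 50 such cells or more, over several plants, from wild type, each parental mutant and the combined line. It should tally fragments and bridges, then compare the fraction of fragmented cells per plant with the first-division fraction. Metaphase II stays in its own category.

**Question 3. What is the benchmark for success?**

The benchmark is the DMC1 knockout. Repair is restored if breaks demonstrably form and late fragmentation remains about as low as in that line. Grain set should resemble it too, although this check says little if both parental mutants are completely sterile.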